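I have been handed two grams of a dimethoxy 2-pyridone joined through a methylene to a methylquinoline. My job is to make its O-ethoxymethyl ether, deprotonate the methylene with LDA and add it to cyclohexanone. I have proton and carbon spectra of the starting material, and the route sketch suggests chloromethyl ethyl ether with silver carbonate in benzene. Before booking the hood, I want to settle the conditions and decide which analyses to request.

The O- and N-protected products have identical masses, and either can show a methylene singlet near 5.7 ppm. My usual checks could therefore pass the wrong compound.

That matters because the sketch relies on a rule drawn from ordinary alkyl halides. With chloromethyl ethyl ether and this kind of pyridone, silver carbonate can give only the N-isomer, and less polar solvents favour nitrogen even without silver. The reagent's oxocarbenium character might be responsible, though that is unproven. I will leave out the silver and use an amine base in DMF, hoping for about four parts O to one part N. There is little evidence on how general that ratio is, so I will risk only a small portion.

I will dissolve it in dry DMF at about 0.3 M, add 2 equivalents of diisopropylethylamine, and follow with 3 equivalents of the chloromethyl ether. That is a volatile carcinogen and stays in the hood. After about 3 hours at room temperature, I will add water, extract into ethyl acetate and measure the crude ratio by NMR. Then I will run a silica column, starting with 9:1 hexanes/ethyl acetate. If the ratio disappoints, solvent polarity is my first variable.

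The analysis I most need is a carbon spectrum. I want the acetal methylene near 91 ppm. A signal at 71–78 ppm points to nitrogen, which HMBC correlations from those protons to both carbons flanking nitrogen would confirm.

Only with the O-isomer in hand will I use 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then add the ketone and allow 5 hours. I must not take comfort from a wine-purple solution. The N-isomer can give that colour and no adduct, presumably because its anion is too stabilised. If I have made that isomer, I will redo the protection before touching the lithiation conditions.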